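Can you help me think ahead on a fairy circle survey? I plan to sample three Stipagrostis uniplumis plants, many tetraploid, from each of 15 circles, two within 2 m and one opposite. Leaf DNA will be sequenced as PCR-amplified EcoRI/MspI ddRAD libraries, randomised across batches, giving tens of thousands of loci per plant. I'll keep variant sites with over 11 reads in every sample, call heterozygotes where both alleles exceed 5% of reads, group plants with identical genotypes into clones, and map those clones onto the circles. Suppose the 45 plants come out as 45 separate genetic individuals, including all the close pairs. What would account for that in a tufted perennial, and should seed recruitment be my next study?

Let's first imagine putting two leaves from one plant through this pipeline. To be grouped as a clone, they must match at every one of thousands of variant sites. Would they?

At 12 to 19 reads, a single erroneous read exceeds our 5% threshold and creates a heterozygote. Greater depth helps, but an early PCR error can be copied into many reads. We also lose real alleles. In a tetraploid with one alternative copy out of four, the chance of missing it in 12 independent reads is 0.75 to the twelfth power, about 3%, and PCR duplicates make that worse. Raising the threshold would just trade false heterozygotes for missed ones.

Now let's size that. Suppose, as a rough and generous illustration, that two libraries from one plant disagree at only 0.1% of 10,000 sites. We expect ten mismatches, and the chance of a perfect match is about one in 20,000. Randomising batches spreads these errors fairly but doesn't remove them. We would get 45 individuals even if every circle were a single clone.

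The plants may well be separate seedlings, which is quite plausible for a tufted grass with wind-dispersed seed. However, the exact-match rule is enough to account for this count, so we can't use it to justify a recruitment study yet.

What we need is the distance between samples known to be the same plant. Let's take duplicate leaves from perhaps six to eight tufts, covering both ploidies, and extract and prepare them independently. We then plot all pairwise distances and set a clone threshold above the duplicates, ideally in a clear gap. If close neighbours fall with the duplicates, we have clonal spread or fragmentation. If they lie well beyond them, near the between-circle distances, they arose from separate seeds, and recruitment becomes a sensible next study.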